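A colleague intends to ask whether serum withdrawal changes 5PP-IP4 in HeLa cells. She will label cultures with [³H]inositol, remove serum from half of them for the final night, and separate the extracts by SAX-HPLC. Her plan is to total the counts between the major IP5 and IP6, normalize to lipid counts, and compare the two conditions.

The plan needs an IP6K-null control and narrower windows. In HCT116 cells, this interval holds two minor peaks that respond oppositely to deletion of IP6K1 and IP6K2. A minor IP5 rises, while the peak matching 5PP-IP4 falls steeply and leaves a remnant of unknown identity. Summing the interval thus combines different compounds, and even the correct peak need not be pure. HeLa cells on her gradient may or may not share this pattern, so she should test them as follows.

1. Determine which IP6Ks the cells express and obtain a matched line lacking all of them. A remaining isoform can keep making pyrophosphates.
2. Label wild-type and null cells together, with and without serum withdrawal, so that each condition has its own control.
3. Run radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 on the same gradient as the extracts. The standards should resolve and align with their respective sample peaks. The IP5 match cannot distinguish I(2,3,4,5,6)P5 from I(1,2,4,5,6)P5.
4. Verify that the null has no measurable IP7 or IP8 and that its IP6 and major IP5 are at wild-type levels.
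5. Integrate each minor peak by itself. This removes the neighbor's contribution, but only the null reveals signal lying directly under 5PP-IP4.
6. Divide by lipid counts and calculate R = null/wild type at the 5PP-IP4 position for each condition. The net IP6K-dependent signal is the wild-type value multiplied by 1 − R. Calling this 5PP-IP4 would require an equal remnant in both genotypes, which these runs cannot demonstrate.

If the null peak sits at baseline in both conditions, she can assign the whole resolved peak to 5PP-IP4. If counts persist, she should describe them as unidentified and test the effect of serum on the IP6K-dependent difference.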